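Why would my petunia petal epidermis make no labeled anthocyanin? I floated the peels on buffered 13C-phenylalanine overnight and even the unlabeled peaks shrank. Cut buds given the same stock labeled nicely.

Most likely the peels died or became leaky overnight, which can make even a productive epidermis look inactive. Losing unlabeled pigment suggests that damaged vacuoles released anthocyanin, which degrades readily near neutral pH. Your buds show that the stock is fine.

I'd label whole buds and peel only at harvest, freezing peel and remainder immediately. Measure labeled pigment and phenylalanine in both at several times, starting early. Epidermis that labels first without receiving more precursor is probably the source, but import remains possible, so confirm with DFR or ANS qPCR on fresh fractions.

If you need isolated peels, check them with fluorescein diacetate or by plasmolysis, both fresh and after a few hours of floating. Also acidify some spent medium, since a pink color points to leakage. If cells are dead from the start, peeling is the problem, so take thicker strips. If they decline later, adjust the medium. I'd start with 10 mM MES at pH 5.5 to 5.8, 3% sucrose and 1 mM calcium chloride, floating the peels torn side down in the light and sampling at 0, 2, 4 and 8 hours.

If they're alive and keep their pigment but still don't label, they may lack the sugar and gibberellin that the rest of the flower normally supplies, so add about 10 µM GA3 along with the sucrose. They could also be too old, because synthesis falls as flowers open, just when peeling gets easier. Use the same bud stage that labeled well.

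Run unpeeled petal discs alongside. If those fail too, suspect the medium or stage.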